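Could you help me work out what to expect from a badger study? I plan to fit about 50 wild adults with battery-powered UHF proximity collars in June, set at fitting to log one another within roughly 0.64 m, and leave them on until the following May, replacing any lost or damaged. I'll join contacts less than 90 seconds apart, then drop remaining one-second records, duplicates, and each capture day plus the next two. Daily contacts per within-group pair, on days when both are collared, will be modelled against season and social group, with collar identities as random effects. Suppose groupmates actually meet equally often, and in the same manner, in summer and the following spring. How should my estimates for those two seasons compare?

Counting proximity records as meetings assumes that the detection boundary stays put. That is most reasonable for freshly calibrated units, short deployments or livestock carrying large batteries. Your collars must run small batteries for eleven months while being soaked, muddied and scraped through setts. Battery ageing and wear around the antenna can both weaken the radio link, and your 0.64 m is only established at fitting.

How much drift would matter? As a rough free-space guide, losing 3 dB cuts range to 0.45 m, and losing 6 dB halves it. Your threshold is already about a badger's body length, so even animals resting together can have their collars near its edge. Modest losses, quite plausible over this deployment, would therefore remove many ordinary encounters. Marginal signals could also split long huddles into extra records, but your 90-second joining rule repairs many of those breaks, while nothing recovers a missed meeting.

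Because nearly all collars start in June, collar age is almost completely confounded with season. Collar random effects absorb persistent differences between units, but a shared decline goes into the season term. Restricting to days when both animals are collared handles losses, yet a weakened collar still appears to work and will not be replaced.

I would expect your spring estimate to come out lower than summer's despite identical behaviour, possibly substantially, although the size needs measuring. Recheck detection distances in a standard arrangement at every recapture and at retrieval, before changing batteries or settings. If possible, stagger deployment or swap in fresh collars on a random subset in late winter, subject to trapping restrictions, so that old and new units operate in the same season. You can then include both collars' ages or measured ranges in the model. Without that, a spring decline should not be read as reduced sociality.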